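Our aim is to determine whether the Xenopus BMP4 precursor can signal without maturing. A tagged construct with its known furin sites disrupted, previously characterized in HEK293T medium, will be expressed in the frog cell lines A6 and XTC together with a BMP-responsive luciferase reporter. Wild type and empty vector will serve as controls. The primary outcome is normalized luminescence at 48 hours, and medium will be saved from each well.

Luminescence alone could mistake mature BMP4 activity for precursor signaling, because frog cells may cut a mutant that HEK293T leaves intact. Such escape occurs with GDF15, but its generality is unknown. We will therefore scan the full precursor, including the mature region, for arginines separated by two residues. For all three constructs, we will blot reduced medium from both frog lines and HEK293T, comparing mutant and wild-type mature/(mature + precursor) within each line. Reporter activity will count as precursor signaling only where mature protein is negligible. Otherwise, we will switch hosts or redesign the construct.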